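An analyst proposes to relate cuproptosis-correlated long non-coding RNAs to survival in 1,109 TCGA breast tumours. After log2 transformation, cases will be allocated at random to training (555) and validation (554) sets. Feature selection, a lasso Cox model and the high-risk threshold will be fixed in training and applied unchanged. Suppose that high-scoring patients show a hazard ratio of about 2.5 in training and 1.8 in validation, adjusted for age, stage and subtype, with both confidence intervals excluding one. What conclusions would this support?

Let's track which data influenced which decisions. The features, coefficients and threshold all come from training, so we expect 2.5 to be optimistic. The validation outcomes influenced none of them, which makes 1.8 a fair estimate. A drop of that size is what we would expect when real signal is accompanied by some overfitting.

Could one unlucky split have produced it? With about 555 patients per side, the difference in a clinical proportion has a standard error of at most three percentage points. That is small, and an imbalance between sets would not itself make high scorers die sooner within validation. For that, the score must track something prognostic there, and we have already adjusted for age, stage and subtype. Another split might select different lncRNAs and shift the estimate, but imbalance is an unlikely explanation for the association.

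We could also read too much into the word cuproptosis. These RNAs qualify through correlated expression, which can reflect shared metabolism or cell composition. That limits the biological interpretation while leaving the prognostic result intact.

We can conclude that the score is an internally validated prognostic marker in TCGA breast cancer, with high scorers having roughly 80% greater hazard after adjustment for age, stage and subtype. We should report 1.8 with its confidence interval as the effect estimate. Performance in other populations, usefulness for treatment decisions and a causal role for cuproptosis would each need separate evidence.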